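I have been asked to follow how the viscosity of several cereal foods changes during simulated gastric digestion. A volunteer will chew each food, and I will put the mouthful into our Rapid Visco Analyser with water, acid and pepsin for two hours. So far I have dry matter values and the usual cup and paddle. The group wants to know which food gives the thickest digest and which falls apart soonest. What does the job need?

A quick run could give me readings from an intact lump circling in thin liquid, which I would mistake for digest viscosity. The smooth cup offers nothing to break it against. I will keep the standard paddle and fix three plastic baffles, 1 × 1 × 50 mm, vertically to the wall, 120° apart, leaving about 1 mm clearance. My pilot must show free rotation and no lump riding along. I will save the brief spikes, since they probably mark fragments catching and record disintegration qualitatively. With the geometry altered, my viscosities will be comparative.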